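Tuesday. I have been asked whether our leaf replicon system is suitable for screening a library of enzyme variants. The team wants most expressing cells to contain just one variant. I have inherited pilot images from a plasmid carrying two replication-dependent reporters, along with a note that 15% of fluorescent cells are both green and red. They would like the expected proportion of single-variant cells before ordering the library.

I should rescore the images as green-only (G), red-only (R) and both (B) before predicting anything. Those counts give me a green mean of ln(1 + B/R) and a red mean of ln(1 + B/G). Adding them gives the founder mean λ, and green's portion of that sum is its share. For a diverse library, the proportion I need is approximately the single-founder fraction among expressing cells, λ/(exp(λ) − 1).

Could I manage with the note alone? I would have to assume that the colours found equally often, and putting them on one plasmid only ensures that they arrive together. At equal shares, 15% doubles means λ ≈ 0.6, so roughly three quarters of expressing cells have one founder. At a one-tenth minority share, it means λ ≈ 1.7, and fewer than two fifths do. That would reverse my advice.

I will bootstrap whole leaves and carry each λ through to the final proportion. My prediction will assume independent Poisson founders without spread, and it will cover only lineages that become detectable.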